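Dear student,

Viral entry screens are meant to reveal which cells admit which envelope proteins. Scores are often divided by a supposedly universal control, but some cells resist that control, probably by blocking its entry route, and their scores balloon.

Likewise, chemists detecting chlorine through lead-containing ions may normalise to those ions. Phosphorus cuts their abundance more than the chlorine signal, so chlorine reads high. Both methods trust a divisor with behaviour of its own.

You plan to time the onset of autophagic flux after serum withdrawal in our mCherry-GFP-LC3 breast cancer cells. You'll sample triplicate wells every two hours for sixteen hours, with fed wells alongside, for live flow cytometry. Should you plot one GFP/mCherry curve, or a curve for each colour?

Your divisor is no bystander either, and whatever it loses in step with the signal will vanish from the quotient. mCherry stands where the control envelope and lead ions stood, though it falls through lysosomal digestion. Over the first six hours it can fade almost as much as GFP, so the ratio could date the onset too late.

Draw separate curves. Other labs have had mixed results, so use yours to check whether red falls early. Take cells expressing mCherry-GFP without LC3 through the same schedule. At each time, divide each colour's median by its fed value, then divide the LC3 result by the control result. Plot the shortfall from one, and date autolysosome formation from when green loss exceeds replicate noise, and degradation from when red loss does.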